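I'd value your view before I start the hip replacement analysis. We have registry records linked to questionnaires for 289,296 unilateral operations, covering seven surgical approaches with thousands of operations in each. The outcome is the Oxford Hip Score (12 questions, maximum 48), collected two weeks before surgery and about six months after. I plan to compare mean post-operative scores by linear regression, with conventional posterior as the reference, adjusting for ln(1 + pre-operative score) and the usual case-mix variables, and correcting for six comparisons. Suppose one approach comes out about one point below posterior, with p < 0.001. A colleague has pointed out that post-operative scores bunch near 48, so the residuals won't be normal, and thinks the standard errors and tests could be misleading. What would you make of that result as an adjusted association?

I start with what the score responds to: reported pain and function, up to a ceiling that many patients reach. The residuals will indeed be skewed, but the tests depend on the sampling distribution of the adjusted mean differences. With a bounded outcome and thousands of operations per approach, that will be very close to normal. If there were no difference, I would expect estimates scattered around zero, and skew would not manufacture a one-point gap.

Unequal variances could matter more, since group sizes differ. Assuming a residual standard deviation of roughly 8 and 3,000 operations in the smaller group, I get a standard error near 0.15. That would have to be about two and a half times larger to lose corrected significance, far beyond what the ceiling should cause. Patients sharing surgeons could widen it further, particularly for an approach used by few, so I would use robust standard errors clustered by surgeon or hospital.

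I would accept the result as an adjusted association: patients having that approach score about one point lower at six months. Non-normal residuals do not undermine it. The difference is well below the roughly five points usually considered clinically important, and it does not show that the approach caused it.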